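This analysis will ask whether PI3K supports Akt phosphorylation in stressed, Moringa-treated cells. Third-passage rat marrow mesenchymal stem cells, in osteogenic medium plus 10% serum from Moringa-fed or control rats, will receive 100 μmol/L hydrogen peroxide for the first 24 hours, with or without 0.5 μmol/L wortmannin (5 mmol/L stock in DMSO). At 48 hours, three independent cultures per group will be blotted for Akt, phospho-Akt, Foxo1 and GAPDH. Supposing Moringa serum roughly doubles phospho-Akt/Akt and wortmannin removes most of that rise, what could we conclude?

Wortmannin is short-lived in serum-containing medium, so little active drug will remain at the 48-hour harvest. It binds PI3K covalently, however, so inhibition outlasts the free drug and fades as the cells make new enzyme. Any such recovery would bring phospho-Akt back up and make the inhibitor look less effective. That would complicate a negative result, but it cannot account for the loss of most of the rise, and so it does not change the reading here.

If the pattern holds across the three cultures, we will conclude that Moringa serum raises Akt phosphorylation in peroxide-stressed cells and that most of the increase is wortmannin-sensitive, supporting a requirement for PI3K. Total Akt relative to GAPDH will show whether Akt abundance also changed. The remaining rise need not be PI3K-independent, since inhibition may be incomplete by harvest. Foxo1 will be reported as a change in abundance, if any, alongside the main conclusion that PI3K supports Akt phosphorylation under these conditions.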